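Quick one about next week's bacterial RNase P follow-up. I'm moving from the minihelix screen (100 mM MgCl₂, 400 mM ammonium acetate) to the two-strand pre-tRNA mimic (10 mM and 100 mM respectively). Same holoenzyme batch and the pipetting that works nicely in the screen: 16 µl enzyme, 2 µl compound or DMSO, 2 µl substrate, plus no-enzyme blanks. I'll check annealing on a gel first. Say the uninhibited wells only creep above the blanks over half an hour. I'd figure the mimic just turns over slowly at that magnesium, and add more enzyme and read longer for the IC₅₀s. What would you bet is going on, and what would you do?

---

Slow turnover is the natural reading, since magnesium falls tenfold. But the protein subunit is what lets bacterial RNase P work at low magnesium, and 10 mM with 100 mM ammonium acetate should suit a holoenzyme cutting something resembling pre-tRNA. I would expect a decent substrate here, so barely clearing the blanks makes me suspect that something is suppressing the reaction.

A bad enzyme batch is unlikely because it works in the screen, and the gel should catch failed annealing. That leaves what happens in the well. Two microliters in twenty is 10% DMSO, assuming neat solvent, so the uninhibited controls may themselves be inhibited. DMSO weakens RNA base pairing and tertiary structure. A single-stranded hairpin and the enzyme could both tolerate that in very high salt, while a substrate assembled from two strands has much less margin in the new buffer. The enzyme's RNA also loses some stabilization. An annealing gel run on a sample without DMSO would miss both effects.

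Could the mimic simply be poor because of where it is split? It could, but that would persist without solvent, making the explanations easy to separate. Adding enzyme and waiting would not separate them, and could give IC₅₀s distorted by compound depletion or partly unfolded RNA.

My bet, with moderate confidence, is that the carried-over 10% DMSO is impairing the mimic assay. Before any IC₅₀s, I would compare water with 1, 2, 5 and 10% DMSO at the present enzyme concentration, each with its own blank, since strand separation could shift the background. If activity recovers, I would keep the enzyme and read time unchanged and deliver compounds from more concentrated stocks at a tolerated, matched solvent level. I would add enzyme only if the water control is equally slow.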